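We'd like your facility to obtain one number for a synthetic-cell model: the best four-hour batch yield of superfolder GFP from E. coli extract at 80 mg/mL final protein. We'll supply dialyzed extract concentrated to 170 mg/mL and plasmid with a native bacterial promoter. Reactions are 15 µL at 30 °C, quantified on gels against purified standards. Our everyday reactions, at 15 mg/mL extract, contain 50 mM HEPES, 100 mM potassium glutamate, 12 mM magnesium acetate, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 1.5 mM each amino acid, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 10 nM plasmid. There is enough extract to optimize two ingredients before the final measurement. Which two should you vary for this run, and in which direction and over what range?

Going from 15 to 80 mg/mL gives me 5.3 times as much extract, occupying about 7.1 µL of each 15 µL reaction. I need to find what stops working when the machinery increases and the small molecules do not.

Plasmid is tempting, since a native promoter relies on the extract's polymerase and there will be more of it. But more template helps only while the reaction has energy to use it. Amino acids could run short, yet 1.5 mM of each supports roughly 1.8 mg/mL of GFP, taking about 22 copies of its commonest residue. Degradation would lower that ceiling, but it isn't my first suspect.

Can I leave the nucleotides alone because they are recycled? They total only about 3.3 mM, and they now serve over five times as much protein. Recycling might cope, so this makes them a candidate alongside creatine phosphate without making them the winner.

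I could not get further from the recipe. A small amount of experimental evidence indicates that the best NTP level rises with extract concentration. Concentrated extract performs poorly at standard levels, and two to three times as much recovers much of the loss, although high NTPs inhibit an ordinary reaction. The reason has not been established, and the exact optimum may differ between preparations.

Magnesium is the natural partner, because nucleotides bind it and tripling them adds nearly 7 mM of binding capacity. Tuning magnesium by itself would leave the model with too low a number.

I would raise the whole NTP mix through one, two, three and four times your usual concentration, crossed with added magnesium acetate at 10, 14, 18 and 22 mM. I expect the best yield near double NTPs and 14 mM magnesium, and the unchanged NTP reactions will test that benefit directly. I would then measure the four-hour yield at the winning pair, with everything else held fixed.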